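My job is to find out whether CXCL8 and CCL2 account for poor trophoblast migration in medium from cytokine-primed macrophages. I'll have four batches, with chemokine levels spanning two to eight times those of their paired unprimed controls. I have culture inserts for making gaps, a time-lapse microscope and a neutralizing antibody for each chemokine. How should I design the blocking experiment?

These factors are present in the controls too, and the amount added on top varies. Whenever the normal amount supports the function I'm measuring, a blocker has two ways to fail: it can leave too much, or leave too little. Both look like no rescue, and the dose between them moves with the starting load.

It would be convenient to saturate the eightfold batch and use that dose throughout. But that could deprive the cells in every batch, and even a well-chosen dose for the richest could overshoot the twofold one. I'd report no role, or an inconsistent one, for chemokines that might explain everything.

Trophoblasts probably require baseline CXCL8 and CCL2 and are hindered only by the excess, so the excess is my target. Using 1 − control/treated, that's half of the total in the weakest batch and seven eighths in the richest. This is an untested guide for ranking them, and won't give me doses.

I'll get those from gap closure itself, starting with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL of each antibody and of the combination. Every dose goes into primed and unprimed medium, beside isotype wells with equal total IgG. I'll keep the lowest that nearly restores normal closure and leaves the unprimed wells at full speed, then retitrate for batches with different chemokine levels.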